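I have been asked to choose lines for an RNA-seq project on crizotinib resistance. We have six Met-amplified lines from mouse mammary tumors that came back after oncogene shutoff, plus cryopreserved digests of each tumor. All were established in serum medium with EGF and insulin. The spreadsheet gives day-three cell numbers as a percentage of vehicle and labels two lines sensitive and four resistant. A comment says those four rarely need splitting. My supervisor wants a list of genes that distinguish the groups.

If I sequence these groups as labeled, my resistance signature could simply describe cells that are not dividing. Those four slow lines may lack HGF. Extra Met copies do not guarantee freedom from ligand, and our serum, EGF and insulin may not cover for it. A stalled culture can read near 100% of vehicle even when the drug hits its target.

So the labels need rebuilding first. I will plate the digests with 250 ng/mL HGF from the outset, with smaller unsupplemented cultures beside them, and check Met copy number against the original material. Each line, plus a non-amplified control, then gets three days of vehicle or 500 nM crizotinib in both media. I need starting counts to calculate log2(final/starting) and compare doublings within each medium.

I will only call a line resistant if its matched control grows and it keeps dividing while the drug suppresses phospho-Met. Experience with HGF elsewhere is inconsistent, so I must test this explanation in our lines before ordering libraries.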